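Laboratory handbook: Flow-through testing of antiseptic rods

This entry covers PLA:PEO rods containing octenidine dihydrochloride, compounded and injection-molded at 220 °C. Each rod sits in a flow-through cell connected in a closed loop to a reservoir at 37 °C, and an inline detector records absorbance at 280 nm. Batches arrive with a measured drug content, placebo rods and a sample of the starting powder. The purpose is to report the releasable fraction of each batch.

1. Put powder through the rods' heating cycle, because this can leave octenidine poorly water-soluble although still active.
2. Fill the loop with 2 wt% Tween 20, since water may register almost nothing from rods capable of nearly complete release.
3. Measure the heated powder's solubility in this medium at 37 °C. Circulate at least 3 × drug load / that solubility, so saturation cannot cap release.
4. Use Tween standards and placebo blanks to correct background absorbance.
5. Run a water loop too, because evidence for the effect is limited.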